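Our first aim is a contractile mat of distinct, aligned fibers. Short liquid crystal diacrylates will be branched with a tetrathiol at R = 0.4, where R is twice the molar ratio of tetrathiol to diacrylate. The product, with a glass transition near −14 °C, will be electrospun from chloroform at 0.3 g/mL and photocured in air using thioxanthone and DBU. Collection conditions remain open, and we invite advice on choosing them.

Review. R = 0.4 is within the working limit of 0.5 but above the ideal gel point of about one third, so confirm on a small batch that the branched product stays soluble.

More consequential is that nothing physical will harden this product when it lands. Where a shape depends wholly on new bonds, the damage reflects both how fast the material moves and how long the bonds take to form. Designers tend to minimize the first by keeping things cold, overlooking what that does to the second.

Here the movement is fiber fusion and mesogen relaxation, and the bonds come from an acrylate polymerization that oxygen hinders. Defaulting to a cool drum risks a fused, poorly ordered mat that partly dissolves on washing, and an unnecessary return to synthesis.

Theory doesn't settle the best temperature, but in this chemistry a collector at about 50 °C can improve both definition and alignment. Faster curing seems to more than repay the faster flow, though the evidence is only qualitative.

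I recommend starting warm and designing for early gelation. Measure the uncured oligomer's clearing point and, provided it is higher, hold the drum surface near 50 °C by infrared lamp, in a chamber near 26 °C. Use a surface speed of 8 m/s, 365 nm light at 0.4 W/cm², and 8–16% thioxanthone with 12–20% DBU relative to oligomer mass. Settle the final conditions through paired heated and unheated runs, washing each mat in dichloromethane before judging its shape by electron microscopy and its alignment by polarized microscopy.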